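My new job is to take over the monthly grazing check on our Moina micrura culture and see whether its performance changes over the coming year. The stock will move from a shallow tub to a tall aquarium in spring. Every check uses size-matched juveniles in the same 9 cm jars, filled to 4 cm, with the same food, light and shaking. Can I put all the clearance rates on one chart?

Moina clear less when they feed in deeper, narrower water, so changing the assay jars or their fill would call for a side-by-side comparison. Here only the stock container changes. The measurement always takes place in the same jars at the same depth with the same mixing, and that fixed geometry cannot by itself explain a change between months.

I need no ratio adjustment. I will calculate clearance against each month's animal-free controls, note the date of the move, and plot everything as one series for this assay.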